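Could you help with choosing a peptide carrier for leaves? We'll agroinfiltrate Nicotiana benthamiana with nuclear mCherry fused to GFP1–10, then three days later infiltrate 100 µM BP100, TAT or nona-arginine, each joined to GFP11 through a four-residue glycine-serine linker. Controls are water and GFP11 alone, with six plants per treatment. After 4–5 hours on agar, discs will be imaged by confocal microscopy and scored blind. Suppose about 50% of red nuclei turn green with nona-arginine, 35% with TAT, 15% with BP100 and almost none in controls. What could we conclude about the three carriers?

Split-GFP delivery assays come largely from cultured animal cells, so I'm asking what they need that a leaf might lack. The peptide must reach the membrane, the large fragment must be confined inside cells, and complemented GFP must be distinguishable from background.

A leaf adds a negatively charged wall and apoplastic proteases. These peptides are only about 3–4 kDa, small enough to cross the wall, although pectin binding and degradation could remove different amounts of each. That might alter the ranking relative to animal cells, but it is part of the performance you want to measure in leaves. Four to five hours is also reasonable for complementation and chromophore maturation.

Could damage imitate delivery? Cut tissue autofluoresces, and cationic peptides, especially BP100, can permeabilise membranes. But the nearly negative controls argue against wounding or background as the source, and requiring green signal within a red nucleus excludes most wall and chloroplast fluorescence. For toxicity to create this ranking, nona-arginine would have to kill a large share of cells while leaving their nuclear reporter in place. That seems unlikely over this exposure, particularly as the most membrane-lytic carrier scores lowest. I'd simply image away from cut edges and note cell morphology.

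Agroinfiltration also gives patchy expression, but scoring only red nuclei restricts the count to cells with the reporter, and the fusion ties mCherry to GFP1–10 abundance. I see no reason for that variation to favour one carrier.

I'd conclude that all three deliver GFP11 into leaf cells, with nona-arginine reaching detectable levels in the most cells, TAT next and BP100 fewest. I'd choose nona-arginine, with its margin over TAT depending on the spread between plants. The percentages describe cells reached with this cargo at 100 µM, rather than the amount delivered, and a much larger cargo could rank differently.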